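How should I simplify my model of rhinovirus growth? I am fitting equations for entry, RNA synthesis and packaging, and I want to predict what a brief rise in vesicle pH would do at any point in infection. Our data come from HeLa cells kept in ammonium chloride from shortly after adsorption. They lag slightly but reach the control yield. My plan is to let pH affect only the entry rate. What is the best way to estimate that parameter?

Hold off on fixing the later pH effects at zero. Your model would then predict that a mid-cycle disturbance is harmless, although you have never applied one. A dose that barely changes yield under prolonged exposure can sharply lower titer, RNA and new capsids when it begins during the exponential phase. Better fitting cannot recover that from a single schedule.

The data you need most come from staggered drug additions:

1. Use a synchronized, untreated single cycle to locate the steep increase in RNA and titer.
2. Assign cultures to begin treatment right after adsorption, before that increase, in the middle, at its finish or on the plateau. Space them more tightly than a sixth of the cycle around the increase. Give each a matched control and use one harvest time.
3. Fit to log10(treated/control) for both readouts at every start. Take samples at addition as well, since a fall below that level requires a loss term.
4. Estimate your entry parameter separately, using cold binding, brief warming with drug and washout. Slow entry could account for your lag.
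5. If a window appears, work out which rate it belongs to. Run gradients for empty and full capsids, gels for maturation cleavage and staining for double-stranded RNA. Include a translation measurement and a replication inhibitor, because poor translation also removes labeled capsids and failed assembly may lower RNA.
6. Track vesicle pH in that window under prolonged and fresh exposure, and repeat the series with bafilomycin.

Do not build in adaptation by assumption. Recovery of acidity only during prolonged exposure would support it, but injury from an abrupt shift is also possible. Neither is established, and the reversal may not occur in your system. If all later additions are harmless with neutralization confirmed, your entry-only model is reasonable. Check its predictions against actual brief pulses.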